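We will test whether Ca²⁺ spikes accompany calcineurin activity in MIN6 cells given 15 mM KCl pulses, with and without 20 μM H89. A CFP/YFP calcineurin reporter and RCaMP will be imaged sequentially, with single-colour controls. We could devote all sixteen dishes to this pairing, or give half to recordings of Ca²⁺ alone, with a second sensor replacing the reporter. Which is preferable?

Bleed-through is covered by the single-colour controls, so it need not decide the matter. What should decide it is that the first design trusts one sensor to follow a signal that treatment may shrink. Once a response drops below a sensor's working range, replication only repeats the blank. The authors could then wrongly claim that calcineurin is activated without spikes.

I recommend the split. H89 can flatten RCaMP traces in these cells although spiking persists, probably because RCaMP binds Ca²⁺ too weakly. The second sensor should therefore have high affinity, as YC-Nano50 does. It occupies the reporter's CFP/YFP channels, so pair it with RCaMP alone. Pulse both sets identically, with and without H89, keeping the drug present from before the first pulse through every washout. Verify that both indicators track untreated pulses, score spikes in both conditions from YC-Nano50, and state that they were measured in parallel cells.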